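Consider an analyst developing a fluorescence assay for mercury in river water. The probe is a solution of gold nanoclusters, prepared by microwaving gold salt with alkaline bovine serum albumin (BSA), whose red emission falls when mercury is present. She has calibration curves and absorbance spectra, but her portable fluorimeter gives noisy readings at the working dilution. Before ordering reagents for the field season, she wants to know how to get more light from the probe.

The most consequential decision is the purity of the albumin. Moving from a 96% grade to one of at least 98% can raise the quantum yield by roughly two fifths, possibly because fewer foreign proteins compete for gold.

Fat content is a separate matter. Defatted albumin is tempting because it unfolds readily, but alkali and heat unfold both forms to a similar extent. Removing the fatty acids actually leaves the clusters slightly dimmer, perhaps because their surroundings become more polar or less rigid. Albumin used straight from the bottle should therefore be highly pure and not defatted. A somewhat better yield comes from loading defatted albumin with palmitic acid, which improves it by about a quarter. The procedure is as follows.

1. Mix 1 mL of 40 mg/mL defatted BSA (≥98%) with 1 mL of 10 mM chloroauric acid for 90 seconds.
2. Add 0.2 mL of 1 M NaOH and stir for another 90 seconds.
3. Microwave at 150 W for 10 seconds, then leave for 20 minutes.
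4. Divide the product into four equal portions. Add 0, 2.6, 5.1 and 15.4 µL of palmitic acid (15 mg/mL in ethanol), making each addition up to 15.4 µL with ethanol. These doses supply 0, 1, 2 and 6 molecules per albumin.
5. Dilute portions of equal age, record their absorbance at 280 nm and excite them at that wavelength. Integrate the emission band near 650 nm, omitting protein fluorescence.
6. Calculate QY = QYr × (I/Ir) × (Ar/A) × (n/nr)². Here I is integrated emission, A is absorbance, n is refractive index and r denotes tryptophan, for which QYr is 0.12.
7. Adopt the best dose and store the probe at 4 °C. Undialyzed solutions peak near day four and fade by half within about a month.

Six equivalents should perform best, and higher doses have no established benefit. The supporting evidence is narrow and does not cover mercury response, so recalibrate the assay with the final probe.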